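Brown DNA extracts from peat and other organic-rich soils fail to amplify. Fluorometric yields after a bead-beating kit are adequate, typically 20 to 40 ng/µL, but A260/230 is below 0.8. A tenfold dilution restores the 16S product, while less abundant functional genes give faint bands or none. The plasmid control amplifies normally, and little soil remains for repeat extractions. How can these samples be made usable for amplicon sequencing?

Humic substances are almost certainly inhibiting the PCR, and dilution rescues 16S while leaving too few copies of the rarer genes. Clean the extracts you have and save the remaining soil.

First try adding nonacetylated BSA at 0.4 to 0.8 µg/µL final, with an inhibitor-tolerant polymerase, on template diluted twofold, fivefold and tenfold. If that falls short, use an inhibitor-removal column such as Zymo OneStep or Qiagen DNeasy PowerClean Pro. Test an aliquot first, since cleanup loses DNA. Homemade PVPP spin columns are cheaper for large batches, and low-melting agarose gel purification is the fallback for stubbornly brown extracts. Ethanol precipitation alone helps little because humics coprecipitate.

Check progress by spiking your plasmid into each treated extract and comparing it with plasmid in water. A qPCR delay of more than about one cycle suggests remaining inhibition, and this is a better guide than A260/230. If the spike amplifies normally but the functional gene stays faint, add more template, run an annealing gradient and raise degenerate primers to 0.5 to 1 µM each.

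For the libraries, pool triplicate reactions of about 30 to 35 cycles, using untailed primers first if adapter tails weaken amplification. Treat all samples alike and carry a blank through cleanup and sequencing. Requantify after cleaning, because humics can also distort fluorometric readings.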